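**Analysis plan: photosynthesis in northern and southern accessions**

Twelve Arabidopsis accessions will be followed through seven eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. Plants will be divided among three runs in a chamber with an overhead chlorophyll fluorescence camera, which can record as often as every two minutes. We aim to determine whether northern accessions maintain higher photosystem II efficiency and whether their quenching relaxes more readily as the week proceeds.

The natural first choice would be to image every few minutes to capture the kinetics, since the pulses contribute little to the daily light. However, pulsing more often than hourly can substantially inhibit chilled plants, lowering ΦPSII and Fv/Fm just as cold injury does. We will therefore start with a 60-minute interval and study rapid kinetics on separate plants.

**Preparation.** Light will be increased in stages. One acclimation day and one recorded warm day will precede cooling.

**Primary outcomes.** Daily predawn readings will give Fv/Fm = (Fm − Fo)/Fm. Hourly daytime readings will give ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Because Fm is renewed each morning, NPQ will exclude quenching that lasts through the night.

**Relaxation.** Each hourly reading will be followed by two minutes of darkness and a pulse for Fm″. This permits most fast relaxation while limiting the stress that longer darkness may cause. We will calculate fast NPQ as Fm/Fm′ − Fm/Fm″ and slow NPQ as Fm/Fm″ − 1. The latter includes zeaxanthin-related quenching and chloroplast movement as well as photoinhibition.

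**Schedule check.** Support for the hourly limit is preliminary, and the size of the effect is unknown. Before the main runs, we will test the schedule for the full seven days against plants in matching cold and light that are pulsed only before dawn. Fv/Fm will be compared daily and ΦPSII once at the end. A deficit in the hourly group will trigger a longer interval. Any faster schedule must first pass the same check with our pulse settings.

**Comparison.** Col-0 and one other reference line will appear in every run. We will estimate run and accession variance for each trait before contrasting northern and southern accession means. Contrasts will be flagged as unreliable wherever run dominates.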